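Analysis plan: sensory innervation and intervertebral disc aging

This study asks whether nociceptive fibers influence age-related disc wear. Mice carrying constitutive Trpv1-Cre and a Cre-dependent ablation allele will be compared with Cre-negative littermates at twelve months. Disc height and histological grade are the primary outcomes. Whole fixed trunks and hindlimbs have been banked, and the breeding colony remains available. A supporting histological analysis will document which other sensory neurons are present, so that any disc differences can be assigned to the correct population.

The driver is active before birth, when Trpv1 is expressed in some proprioceptors that supply the muscles supporting these discs. Their loss could alter spinal loading yet escape a routine lumbar and hindlimb survey. Pooled loss equals subtype share times the fraction killed. With back-type shares near 10% at L3-L4 and 60% in mid-thoracic ganglia, death of half would remove about 5% and 30% of proprioceptors, respectively. We will therefore base any claim of sparing chiefly on trunk measurements.

First, T6-T9 and L3-L4 ganglia will be analyzed separately for parvalbumin neurons per ganglion. Runx3 will be included because some cutaneous mechanoreceptors also contain parvalbumin.

Second, matched regions of erector spinae and tibialis anterior will be stained for VGLUT1 and neurofilament. Innervated spindles and tendon organs will be reported as totals, so that receptors that failed to form still register as a deficit.

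Third, VGLUT1 boutons will be counted on ChAT-positive cell bodies and proximal dendrites in thoracic and lumbar cord. The median motor column (back) and lateral motor column (limb) will be scored independently, with lumbar sections providing a within-animal comparison.

Fourth, equivocal counts will prompt parvalbumin labeling with in situ hybridization for Tox, C1ql2, or Gabrg1 plus Efna5, identifying back, abdominal and limb types in that order. Having been validated only in embryos and newborns, these probes must first work in our aged controls.

Fifth, a reporter cross will give the recombined fraction of proprioceptors at each level and hence the expected loss. TRPV1 antibody staining of the banked adults cannot supply this information.

If back endings and median column boutons fall relative to littermates while limb values hold, disc changes will not be assigned solely to nociceptors. We do not presume that outcome, since the lineage may cover only some back proprioceptors and the mechanical consequences of losing them are unestablished.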